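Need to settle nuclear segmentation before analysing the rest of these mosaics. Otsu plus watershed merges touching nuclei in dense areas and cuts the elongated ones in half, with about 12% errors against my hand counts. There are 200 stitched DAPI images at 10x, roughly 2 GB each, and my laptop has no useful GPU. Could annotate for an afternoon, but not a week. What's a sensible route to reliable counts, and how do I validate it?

Try StarDist's pretrained fluorescence model in QuPath. It separates touching nuclei well, tiles large images and runs on a CPU.

- Start on a few crops at native resolution, with 1st to 99.8th percentile normalisation and a probability threshold of 0.5.
- Spend your afternoon clicking nuclear centres in about twenty crops of 100 nuclei, covering different densities and conditions. Tune on half and test on the rest.
- Score misses, false detections, merges and splits separately, since they cancel in totals. Aim for under 5%, without bias between conditions.
- Time one mosaic, check tile boundaries, then batch overnight.

If nuclei are under about ten pixels wide, try twofold upsampling. If elongated ones still split, try Cellpose on a borrowed or cloud GPU.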